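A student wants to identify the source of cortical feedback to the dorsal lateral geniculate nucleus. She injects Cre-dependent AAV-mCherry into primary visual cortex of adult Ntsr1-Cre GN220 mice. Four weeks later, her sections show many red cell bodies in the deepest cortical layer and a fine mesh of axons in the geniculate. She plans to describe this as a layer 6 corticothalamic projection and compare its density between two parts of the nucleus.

**1. The injection lies in a primary sensory area. Why does that matter?**

Layer-selective Cre lines were mostly characterized in primary cortex, so their standard descriptions apply there. Surprises arise in medial prefrontal cortex, where Ntsr1-Cre can label layer 5a cells projecting to the nucleus accumbens. Findings for that region vary among labs, and anyone working there should check their own line, layers and targets.

**2. Is her description justified?**

Yes. GN220 is well established as a layer 6 corticothalamic driver in primary visual cortex, and both the depth of her cells and the destination of their axons agree. After routinely confirming the injection boundaries, she can report the projection as planned. She has no reason to add an accumbens survey.

**3. How should she make the comparison?**

She should immunostain mCherry to reveal thin fibers and image both parts of the geniculate with matched settings. For each, density equals total axon length divided by imaged volume. Taking the ratio of the two densities within each mouse reduces the influence of injection size.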